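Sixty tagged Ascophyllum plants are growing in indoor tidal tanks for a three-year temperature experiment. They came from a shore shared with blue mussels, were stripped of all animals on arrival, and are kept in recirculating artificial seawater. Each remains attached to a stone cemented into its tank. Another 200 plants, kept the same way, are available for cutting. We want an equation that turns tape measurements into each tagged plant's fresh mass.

The usual predictor is length times maximum circumference squared, and its flaw is that the tape counts everything inside the bundle as seaweed. On shores where mussels settle, shells enlarge the girth, and undoing their byssus breaks the shoots. There, circumference 2–3 cm above the holdfast is worth its weaker fit. Cleaned plants in artificial seawater have no source of mussel larvae, however, so the usual predictor is the right one here.

1. Gather a plant's shoots into a bundle with length L and maximum circumference C. If its widest section is roughly circular, the radius is C/(2π) and the area is C²/(4π).

2. The bundle tapers, so it occupies some fraction f of the enclosing cylinder. Its volume is fLC²/(4π).

3. Let tissue of density ρ fill a fraction p of that volume. Mass is then B = ρpfLC²/(4π). Trapped shells would upset this step by changing p from year to year. With free shoots and constant tape tension, p should be fairly stable.

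4. Shape and packing may vary with size, so let the data set the exponent. Errors tend to be proportional to mass, which gives ln(B) = a + b ln(LC²) + ε, where ε is the residual.

5. Measure L and C on the spare plants, covering the full size range. Cut, blot and weigh them, then estimate a, b and the residual variance s² by linear regression. Examine the residuals, and check that one line serves all temperatures.

6. Exponentiating the fitted value gives a median. For approximately normal residuals, mean mass is B = exp(a + s²/2) × (LC²)^b.

7. Apply this equation to each tagged plant at every census, and subtract successive estimates to obtain growth.

Because these shoots will keep separating freely, moving the tape to the base would sacrifice precision for no benefit.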